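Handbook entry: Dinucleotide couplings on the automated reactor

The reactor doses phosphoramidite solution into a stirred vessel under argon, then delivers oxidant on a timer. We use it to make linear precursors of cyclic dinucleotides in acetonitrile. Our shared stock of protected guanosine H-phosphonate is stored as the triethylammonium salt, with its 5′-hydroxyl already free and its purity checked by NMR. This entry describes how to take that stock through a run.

Treat the stock with dichloroacetic acid and pyridine before loading it, although it has no trityl group. Untreated salt may barely dissolve in acetonitrile, which dosing more activator cannot correct.

1. Confirm that the protecting groups tolerate acid. Per mmol of salt, add 12 mL dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Stir for 10 minutes to obtain a potentially more soluble form.
2. Add 18 equivalents of pyridine to quench the acid.
3. Evaporate, then co-evaporate three times with anhydrous acetonitrile to remove water. Never wash or chromatograph the residue, because its pyridinium dichloroacetate is the probable activator.
4. Redissolve at 0.4 M in dry acetonitrile. Inspect the vessel, since the timer runs even if solid remains.
5. Dose 1.3 equivalents of amidite, diluting to 0.1 M, without activator. After 10 minutes at room temperature, oxidize with 3 equivalents of tert-butyl hydroperoxide for 30 minutes.

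Supporting evidence is limited, so pause your first run before oxidation and check for phosphite near 140 ppm by phosphorus NMR.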